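To judge whether one reporter gene has escaped suppression by another, a virus-free influenza assay scores it against its performance alone. Supplying more polymerase can depress that solo performance, possibly by leaving a partner protein scarce. The score then improves although the reporter is making less.

Cells display protein fragments on carrier molecules, and one fragment's signal is sometimes expressed per carrier. Rapidly destroying its parent protein can increase the carriers too, probably because fragment supply limits them, so the gain looks too small. In both assays, the yardstick changes with the thing measured.

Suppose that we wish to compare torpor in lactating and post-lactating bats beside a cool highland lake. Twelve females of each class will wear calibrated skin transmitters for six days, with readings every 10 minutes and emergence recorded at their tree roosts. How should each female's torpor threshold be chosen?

A personal threshold takes its yardstick from the subject. Whenever subject and yardstick move together, some of the movement cancels. Here skin temperature is the reporter or fragment signal, and the female's estimated normal temperature is the solo reading or carrier total. Post-lactating females are particularly liable to have a low estimate, so their torpor would be undercounted and the class comparison distorted.

Bats at such sites can spend days cold and still have cold skin when they fly out. The pre-emergence reading can therefore hide torpor just as the mode can. Instead, take the 80th percentile of all of a female's readings, subtract 3°C, and score two or more consecutive readings below it as torpor. These numbers are practical choices without physiological validation, so check each plotted trace. A percentile of 36°C on a warm plateau gives a usable 33°C. One of 27°C gives a failed cutoff of 24°C, and that female's duration should be reported as a lower bound.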